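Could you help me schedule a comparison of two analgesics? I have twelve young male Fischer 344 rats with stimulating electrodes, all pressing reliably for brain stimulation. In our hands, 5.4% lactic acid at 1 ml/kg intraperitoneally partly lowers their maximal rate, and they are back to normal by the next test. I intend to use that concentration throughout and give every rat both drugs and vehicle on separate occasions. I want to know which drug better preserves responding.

Rats with indistinguishable baselines can need very different acid concentrations when they differ in sex. Female Fischer 344 rats may need about a third of the male concentration, and sparse evidence suggests that 5.4% can leave them impaired for two weeks or longer. A mixed cohort therefore needs a concentration chosen for each sex. Your rats are all male, and your stimulus already gives partial, reversible depression, so use one concentration as planned.

1. Fit a sigmoid to each frequency-rate curve to obtain maximal rate (Rmax) and the frequency supporting half that rate (EF50). Begin when both have stayed within 15% of their means for five sessions.
2. Assign counterbalanced orders for vehicle, the two drugs and a positive control. Ketoprofen at 3 mg/kg subcutaneously, 30 minutes before acid, is suitable and should mainly restore Rmax.
3. On each test day, record a baseline curve, give the pretreatment, inject your usual acid, and record again at a fixed interval.
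4. Compute Rmax before minus Rmax after, and log EF50 after minus log EF50 before. Positive values mean depression.
5. Wait until each animal regains its original baseline before testing it again. A lingering deficit can disappear from view in a same-day subtraction.
6. Test each drug without acid as well, so that sedation or general stimulation does not mislead you.
7. Compare treatments with a repeated-measures analysis, and give the paired difference between the drugs with its confidence interval.

State that your ranking applies to males challenged with 5.4%, since a drug that fails there could still work against milder acid. Reports on acid sensitivity vary among laboratories, so use your vehicle sessions to check that the depression stays partial throughout the experiment.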